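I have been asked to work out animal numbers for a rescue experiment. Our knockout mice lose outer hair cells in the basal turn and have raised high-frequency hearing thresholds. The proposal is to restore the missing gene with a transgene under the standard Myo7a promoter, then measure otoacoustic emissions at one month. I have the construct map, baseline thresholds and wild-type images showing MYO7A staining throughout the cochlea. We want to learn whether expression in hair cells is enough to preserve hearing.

Before counting mice, I need the gene to reach the cells that die. This promoter tracks canonical Myo7a alone, giving strong inner hair cell expression, weak apical outer hair cell expression and virtually none in basal outer hair cells. Their antibody signal probably reflects a different transcription start. A failed rescue would therefore tell us nothing about sufficiency, however large the cohort. I will propose replacing the promoter with CAG and a floxed stop, activated by Atoh1-Cre, and verify basal outer hair cell expression before sizing the hearing experiment.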